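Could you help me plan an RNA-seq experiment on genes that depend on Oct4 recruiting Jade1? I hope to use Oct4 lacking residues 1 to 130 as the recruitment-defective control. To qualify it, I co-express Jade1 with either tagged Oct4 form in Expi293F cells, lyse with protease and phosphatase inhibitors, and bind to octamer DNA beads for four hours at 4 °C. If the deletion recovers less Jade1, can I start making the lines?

Your N-terminal deletion spends four hours in lysate without a proteasome inhibitor. This construct can degrade selectively during binding, so it could look defective while remaining able to recruit Jade1. Your RNA-seq would then rest on the wrong control.

First, add fresh MG-132 at 20 µg/mL (about 42 µM) to all lysates, dilution buffers and binding buffers, retaining your current inhibitors. The protection is thinly documented, so verify it against DMSO. Blot entire reactions, including beads, at both ends of the incubation. Final over initial signal should be close to one for both Oct4 forms and Jade1. If it is lower, shorten binding.

Second, switch to the dimer-binding MORE element, where Oct4 recruits Jade1 better. Bind in 100 mM KCl and wash three times at that concentration.

Third, measure Jade1 in each input, because full-length Oct4 can lower it and flatter the deletion. Divide bound by input Jade1, subtract the Jade1-only ratio, and compare at matched Oct4 recovery.

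Make the lines only if a defect remains, and be prepared to need another mutant.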